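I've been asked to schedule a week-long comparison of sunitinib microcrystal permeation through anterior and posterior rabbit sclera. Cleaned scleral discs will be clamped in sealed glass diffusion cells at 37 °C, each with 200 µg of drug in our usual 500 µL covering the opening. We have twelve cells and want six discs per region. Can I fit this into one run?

That is a lot of fluid for a little slowly dissolving solid. Wherever spreading a deposit also exposes it to a competing exit, dilution can reduce delivery. In a living eye, large blebs of these crystals can give lower retinal levels than tiny ones, probably through conjunctival blood and lymph flow, and perhaps through leakage. Do I need a preliminary run to choose the volume?

No, because both explanations require somewhere else for the drug to go. Cleaned sclera has no conjunctiva or circulation, and a sealed chamber has no needle track. The clamp fixes the exposed area. I'll keep 500 µL and book one run, with six cells per region.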